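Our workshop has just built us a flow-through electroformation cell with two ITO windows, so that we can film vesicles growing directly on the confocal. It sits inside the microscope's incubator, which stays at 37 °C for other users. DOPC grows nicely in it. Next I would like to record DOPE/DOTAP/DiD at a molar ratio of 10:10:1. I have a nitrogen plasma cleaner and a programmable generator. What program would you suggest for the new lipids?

Arrange to chill the cell before you work on the waveform. Your film contains about 5 mol% DiD, and that much aromatic dye changes how DOPE/DOTAP packs. At 37 °C, expect many interbilayer connections and inverted micellar structures, which probably stop the layers from lifting apart. Turning off the incubator is insufficient, because connections can appear by 20 °C. Plasma and extra voltage will not compensate.

1. Mount the cell on a Peltier stage or circulating cold block. With a probe in a dummy filling, confirm 3 ± 1 °C between the windows. The mixture is lamellar there.
2. Deposit the lipid on plasma-cleaned windows and apply vacuum for 15 minutes.
3. Introduce chilled 150 mM sucrose, stop the flow, and apply the field for three hours in the cold.
4. Over successive runs, work upward from your DOPC amplitude, watching both diameter and yield.

Dry air will keep the windows from fogging. Finished vesicles can be imaged at room temperature. Treat 3 °C as a working value, and try nearby temperatures once you have growth.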